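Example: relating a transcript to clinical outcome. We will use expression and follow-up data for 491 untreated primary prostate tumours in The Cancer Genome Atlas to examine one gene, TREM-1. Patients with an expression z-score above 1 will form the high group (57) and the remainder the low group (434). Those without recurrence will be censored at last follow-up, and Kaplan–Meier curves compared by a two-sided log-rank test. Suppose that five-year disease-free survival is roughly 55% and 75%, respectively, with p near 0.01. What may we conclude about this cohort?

We may conclude that, in this cohort, high TREM-1 expression in the primary tumour is associated with shorter disease-free survival. About 45% of the high group have had a recurrence or progression by five years, compared with 25% of the rest. That is a gap of 20 percentage points and, if the hazards are roughly proportional, a hazard ratio of about two.

Could the finding be a product of where we drew the line? It would be suspect if we had tried many cutoffs or genes and kept the best split, because the p value would then overstate the evidence. Here we chose one gene and one conventional threshold before comparing outcomes. An arbitrary threshold fixed in advance does not raise the false-positive rate, and dividing a continuous measurement in two generally costs power. Another cutoff would give somewhat different percentages, but the comparison we specified remains valid, and p near 0.01 can be taken at face value.

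The unequal group sizes are no obstacle to the log-rank test, although the estimate for 57 patients is the less precise of the two. Censoring at last follow-up lets each patient contribute for as long as they were observed.

This is an unadjusted association, so it makes no claim about cause or independence from grade and stage. It shows that the roughly 12% of patients with the highest TREM-1 expression relapsed sooner than the others.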